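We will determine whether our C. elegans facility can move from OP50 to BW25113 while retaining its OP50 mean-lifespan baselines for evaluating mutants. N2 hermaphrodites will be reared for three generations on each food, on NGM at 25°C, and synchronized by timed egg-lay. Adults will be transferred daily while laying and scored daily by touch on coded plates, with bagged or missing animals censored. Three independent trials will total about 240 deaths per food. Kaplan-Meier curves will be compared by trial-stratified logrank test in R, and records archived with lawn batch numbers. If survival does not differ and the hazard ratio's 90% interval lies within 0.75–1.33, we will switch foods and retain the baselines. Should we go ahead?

I first want to check whether passing this test would justify the decision attached to it. With about 480 deaths, the 90% interval should span roughly 0.86–1.16 around a hazard ratio of one, so precision is adequate. Three generations on each food should handle most parental carryover, and daily transfers avoid complications from FUdR. Censoring bagged animals could introduce bias, but I have no particular reason to expect a large imbalance.

How, then, could the foods pass and the baselines still mislead? You are retaining mean lifespans, whereas the test compares hazards. Live bacteria are both food and a source of infection, so replacing a B strain with a K-12 strain could affect early, infection-associated deaths differently from later ones. If one food causes more early deaths but leaves longer-lived survivors, the opposing effects can cancel in both the logrank test and the hazard ratio while the means differ. Stratifying by trial would not fix that. I think this is plausible rather than probable, but checking needs no extra worms.

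The larger gap is that only N2 is tested. The two bacteria differ in surface structure and nutritional composition, and wild-type animals may buffer differences that metabolic, sensory or immune mutants cannot. N2 could match perfectly while a mutant's apparent lifespan extension grows or vanishes, and comparison with OP50 records would attribute a food effect to genotype.

I would run the comparison with two changes. First, require the interval for the difference in mean lifespan, estimated from the areas under the survival curves, to fall within a preset margin in days. Second, test your key mutants on both foods before carrying their baselines over, treating untested mutants' records as specific to OP50. I'm fairly confident that the present rule leaves a real risk of misleading comparisons, even though the switch itself may prove harmless.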